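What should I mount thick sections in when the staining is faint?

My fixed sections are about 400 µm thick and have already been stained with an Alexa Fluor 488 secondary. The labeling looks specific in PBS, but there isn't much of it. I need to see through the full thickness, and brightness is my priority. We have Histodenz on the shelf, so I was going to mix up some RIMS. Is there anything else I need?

Use your Histodenz to make OPTIClear instead. Histodenz is iohexol, which dims xanthene dyes such as yours, and the more you add, the less signal you get. RIMS has around 80-88% w/v. OPTIClear has 32% and gets the rest of its refractive index from other ingredients. Switching to another iodinated contrast agent won't avoid the problem, and an antifade is unlikely to fix it.

Stir 2.05 mL 2,2'-thiodiethanol, 2.0 g N-methylglucamine and 3.2 g Histodenz into a little water, set the pH to 7-8 with HCl, and top up to 10 mL. Give washed sections about six hours on a gentle rocker at 37 °C, in at least three times their volume. Mount them in that bath, image soon, and put them back in PBS to keep.

They will still be dimmer than in buffer. The evidence is largely from dyes and human brain, so try one spare per medium. Compare background-subtracted surface brightness before and after at the same settings, and pick the brightest option that lets you see to 400 µm.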